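A treatment seems unimportant when the sample has already received its equivalent from another source.

Take the human enzyme UDP-glucose dehydrogenase. Produced in bacteria, it picks up a metabolite resembling its natural inhibitor and holds on through ordinary purification. Its sluggish start looks like an inborn trait, but disappears when an alkaline borate wash removes the passenger.

Or take a protein fitted with two nearby cysteines so that a chemical can tie it into one shape. It may act tied before the chemical arrives, probably because the cysteines bond to each other. The chemistry differs, but in both cases an untreated state has to be deliberately created.

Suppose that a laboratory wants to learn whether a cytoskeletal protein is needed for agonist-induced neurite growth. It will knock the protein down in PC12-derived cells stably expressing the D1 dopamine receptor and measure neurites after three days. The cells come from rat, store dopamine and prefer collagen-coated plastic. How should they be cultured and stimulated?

Here, too, the sample brings its own version of the treatment, so leaving out the drug may not leave out the stimulus. These cells grow neurites with no agonist, even after selection, apparently because their dopamine activates the introduced receptor. The drug might seem to do little with or without knockdown, and a necessary protein could be dismissed.

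An enzyme can be cleaned once, but living cells keep making dopamine. They should therefore be grown and plated with the receptor blocked by 10 µM haloperidol. The next day, wash the blocker away thoroughly and switch to 10 µM reserpine, which depletes dopamine while leaving the receptor available. Keep it in all assay wells, and give both knockdown and control cells either vehicle or 10 µM of the agonist SKF81297. Subtract each group's vehicle outgrowth, then compare the gains.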